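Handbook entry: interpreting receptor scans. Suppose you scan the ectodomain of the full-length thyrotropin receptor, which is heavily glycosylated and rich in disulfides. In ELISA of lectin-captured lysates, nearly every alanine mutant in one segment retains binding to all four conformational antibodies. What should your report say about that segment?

1. Write "binding retained in lectin-capture ELISA." Hepatitis C E1E2 mutants can pass this assay yet appear misfolded by flow cytometry, and your receptor might behave likewise.
2. Titrate on wild type into the linear range, since saturation can conceal losses.
3. Recheck about ten passing mutants, including buried and conserved sites, by ELISA and cytometry of fixed, permeabilized cells. Flag those with every conformational antibody below 50% of wild type, after subtracting mock.
4. If calls match, keep ELISA with spot-checks. If they still conflict, neither is the proven standard, so retest the segment both ways and claim tolerance only with stability or functional support.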